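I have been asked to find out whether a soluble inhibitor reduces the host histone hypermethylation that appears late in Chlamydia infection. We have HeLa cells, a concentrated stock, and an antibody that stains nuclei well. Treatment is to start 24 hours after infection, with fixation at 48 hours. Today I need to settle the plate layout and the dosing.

I will add the inhibitor to the medium already on the cells and leave some infected wells untouched. Fresh medium at 24 hours partly suppresses the hypermethylation seen at 48, possibly by resupplying demethylase cofactors. If I refed everything, the vehicle comparison would be fair, but I would have less signal to inhibit and no way of knowing it.

The stock volume is well volume × final concentration / (stock concentration − final concentration). I will mix that into about 100 µL drawn from each well, return it, and rock the plate. Vehicle wells get solvent the same way.

My layout is inhibitor, vehicle, untouched, and fresh medium alone, each infected and mock-infected. With inclusions masked, I will report nuclear intensities and the percentage above twice the matching uninfected mean.

Untouched wells must show the phenotype first. Against them, fresh medium reveals the refeeding loss, and vehicle checks my dosing, whose advantage is inferred rather than directly tested. Then I can compare inhibitor with vehicle, alongside inclusion fluorescence, since slower bacterial growth also lowers methylation.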